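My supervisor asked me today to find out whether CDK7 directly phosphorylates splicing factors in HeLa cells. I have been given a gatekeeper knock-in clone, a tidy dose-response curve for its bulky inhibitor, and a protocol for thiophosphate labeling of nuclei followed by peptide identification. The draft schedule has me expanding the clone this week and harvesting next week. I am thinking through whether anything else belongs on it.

The step I most need is to put extra tagged, analog-sensitive CDK7 into this clone before harvesting. I will check that total CDK7 rises and that the tag brings down cyclin H and MAT1. My dose-response curve says nothing about how much label the enzyme will deposit, and I could end up with a sparse list that lacks even polymerase II.

Weak labeling could reflect too little enzyme or sites that are already occupied. Pretreating with inhibitor might free those sites, but that idea is untested, so more enzyme comes first.

Even that has slim support across kinases. I will therefore run a thiophosphate ester blot on alkylated samples from the clone with and without the construct, alongside wild-type nuclei with analog and overexpressing nuclei with plain ATP. Should the clone alone label strongly and specifically and yield known substrates, I will stay with it.

I will require hits in both replicates and neither control. Since abundant CDK7 may stray, any interesting splicing factor also needs inhibitor phosphoproteomics at normal expression and a purified-kinase assay.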